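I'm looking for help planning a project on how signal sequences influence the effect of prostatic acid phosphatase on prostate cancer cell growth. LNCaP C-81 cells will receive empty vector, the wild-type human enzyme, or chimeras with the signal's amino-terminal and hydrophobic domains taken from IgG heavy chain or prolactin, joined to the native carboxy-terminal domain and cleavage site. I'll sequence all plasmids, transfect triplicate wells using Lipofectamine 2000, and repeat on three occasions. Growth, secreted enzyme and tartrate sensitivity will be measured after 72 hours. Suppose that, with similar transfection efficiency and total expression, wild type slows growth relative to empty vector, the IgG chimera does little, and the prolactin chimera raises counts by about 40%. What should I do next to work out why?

The prolactin result is the most informative, because simply losing a growth-suppressing activity should return counts to the empty-vector level, as the IgG chimera roughly does. Exceeding that level suggests an added activity, or interference with the cells' residual endogenous enzyme.

One possibility is that the swaps move the signal peptidase cut and change the mature amino terminus. However, you have retained the native carboxy-terminal domain, including the residues at −1 and −3 that chiefly specify cleavage. A different hydrophobic core can occasionally shift the cut, but a substantial fraction would have to be miscut and gain a new function. That is unlikely to be your main explanation. Differences in how much enzyme reaches each compartment are more plausible, since signal sequences influence translocation and early maturation, and equal total expression doesn't imply equal secretion.

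I would next transfer cleared conditioned medium from all four groups onto fresh C-81 cells, both as collected and at matched enzyme concentrations for the three constructs. Include immunodepletion, mock depletion and add-back of purified enzyme. If stimulation transfers and follows the enzyme, you have an extracellular activity, and a difference persisting at equal doses points to an altered form of the protein. If it doesn't transfer, examine intracellular localization and ErbB-2 and ERK phosphorylation. A catalytically inactive prolactin chimera will test whether phosphatase activity is needed. Then compare specific activity, glycosylation and limited proteolysis, confirming the amino terminus when you have purified material.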